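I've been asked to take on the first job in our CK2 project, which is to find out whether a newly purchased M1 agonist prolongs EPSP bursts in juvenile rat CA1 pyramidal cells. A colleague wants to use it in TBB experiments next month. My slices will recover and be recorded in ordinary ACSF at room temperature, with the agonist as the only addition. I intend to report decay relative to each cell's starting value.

Is there anything that dividing by the starting value could conceal? There would be if the cells had already seen a CK2 inhibitor. TBB and TMCB slow EPSP decay themselves, and TBB does so even in apamin. An agonist can then seem inactive in TBB while still removing about half the somatic SK current. Not every lab gets the same result, so with treated slices I would check raw decay against vehicle, and I would take any somatic CK2 question to apamin-sensitive current.

My slices, though, stay in ordinary ACSF until the agonist arrives. No inhibitor can have altered their baseline, and I am only asking whether the agonist prolongs EPSPs. Each cell's own starting decay is the right reference.

Here is what I'll do.

1. I'll obtain a stable recording and evoke subthreshold bursts at a fixed interval, using the same stimulus pattern throughout.
2. I'll collect baseline sweeps until decay is steady, watching membrane potential and recording quality.
3. I'll wash in the agonist and keep the membrane potential near its initial value, since voltage affects EPSP shape.
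4. I'll average sweeps from baseline and agonist windows chosen in advance, then fit the decay after the last EPSP in the same way for both.
5. I'll divide the agonist time constant by the baseline time constant for each cell, taking a fresh slice for every recording.
6. I'll summarize the ratios with a confidence interval that accounts for cells coming from the same rat.

An interval lying above 1 will tell me that the compound prolongs the bursts, which is all I've been asked to establish. I'm going ahead with ordinary within-cell normalization.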